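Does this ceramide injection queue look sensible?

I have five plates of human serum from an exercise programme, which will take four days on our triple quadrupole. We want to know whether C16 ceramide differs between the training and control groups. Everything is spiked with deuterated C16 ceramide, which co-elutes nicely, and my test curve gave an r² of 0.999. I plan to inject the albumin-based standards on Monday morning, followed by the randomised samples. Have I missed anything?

Give every plate its own standard series. Even with an exact deuterated match, the area ratio can drift over days, especially for sphingolipids. Monday's r² cannot tell you Thursday's slope, and a slope that drops 15% makes results about 15% low.

Fit each series separately with 1/concentration weighting. Then calculate (ratio − intercept)/slope using whichever passing curve was injected nearest each sample. Scatter six pooled serum controls through each plate and check that their corrected values stay level. Your assay may prove stable, but you need those measurements to know.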